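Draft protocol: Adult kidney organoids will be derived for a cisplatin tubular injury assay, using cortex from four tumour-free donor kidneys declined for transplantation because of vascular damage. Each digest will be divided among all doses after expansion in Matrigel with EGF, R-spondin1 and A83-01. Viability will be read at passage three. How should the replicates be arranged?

Donor variation will not confound dose, because every donor supplies every treatment.

Replication is useful only if expansion preserves the intended cells, and a generous medium can favour an unwanted population. In renal carcinoma cultures, R-spondin1 and A83-01 help contaminating normal epithelium, so one omits them and keeps EGF, a choice that rests on paired withdrawals and not on mutations. Here the tissue is tumour-free and normal epithelium is the target, so those supplements help the right cells.

1. Expand each donor separately, retaining all three factors.
2. Plate three wells per dose and vehicle, in randomised positions.
3. Normalise to each donor's vehicle wells.
4. Average the technical wells and analyse four biological replicates.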